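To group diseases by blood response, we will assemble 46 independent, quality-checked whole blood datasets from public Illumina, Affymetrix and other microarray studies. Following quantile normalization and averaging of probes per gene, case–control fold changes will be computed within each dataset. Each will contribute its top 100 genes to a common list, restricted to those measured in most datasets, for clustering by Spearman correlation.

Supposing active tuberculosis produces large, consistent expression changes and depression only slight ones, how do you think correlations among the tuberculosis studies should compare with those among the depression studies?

I start with a leukocyte in someone with active tuberculosis. It is continually exposed to interferons and other inflammatory signals, while the population around it shifts towards myeloid cells. Much the same happens in every cohort. In depression, as supposed here, the cell receives only a slight push, comparable to the effects of sleep, smoking or time of day. Once drawn, it is usually lysed promptly in a stabilising tube. If it waits instead, its transcripts drift, but drift shared by cases and controls largely cancels in the fold change. What remains could rival a depression signal but would hardly erase a tuberculosis one.

Its RNA then meets different probes in different studies, so I wonder whether platform could drive the correlations. Probe brightness also largely cancels in within-study ratios, and Spearman correlation tolerates differences in dynamic range. The remaining probe differences would have to scramble the order of strongly raised and lowered genes to change the comparison. I expect them only to weaken agreement somewhat.

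Ranking discards absolute effect size, but size relative to noise still determines how reproducible the ranks are. Tuberculosis studies will contribute overlapping, truly responsive genes, whereas each depression study's top 100 will contain many chance findings.

I therefore expect clearly positive, substantially higher correlations among the tuberculosis studies, which should cluster across platforms. Depression studies should correlate weakly, perhaps near zero, and may not group together. That would reflect a faint signal relative to noise, without showing that depression is biologically more heterogeneous.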